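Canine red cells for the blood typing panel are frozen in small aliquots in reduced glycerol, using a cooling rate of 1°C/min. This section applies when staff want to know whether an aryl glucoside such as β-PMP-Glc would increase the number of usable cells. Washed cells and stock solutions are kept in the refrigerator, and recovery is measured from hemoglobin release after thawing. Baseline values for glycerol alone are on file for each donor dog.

1. Start by giving cells 10 minutes with the additive at room temperature. In human cells, chilled or omitted incubation can turn β-PMP-Glc's benefit into a 10–20 point loss against glycerol alone.
2. Compare 0, 5, 10 and 30 minutes, both warm and on ice, pairing each with a fresh glycerol control. The timing rests on one compound and must be re-established for dogs.
3. Stagger additions, because waiting too long also reduces protection.
4. Test higher and lower concentrations, since half a helpful dose can be harmful.
5. Select by post-thaw integrity, because unfrozen cells can look healthy under unsuitable conditions.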